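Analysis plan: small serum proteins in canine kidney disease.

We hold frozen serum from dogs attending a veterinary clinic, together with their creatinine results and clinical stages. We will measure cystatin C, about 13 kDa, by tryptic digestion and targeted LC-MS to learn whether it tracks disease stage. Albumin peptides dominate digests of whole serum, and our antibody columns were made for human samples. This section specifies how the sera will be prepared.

The customary preparation, dilution in buffer followed by a mild 50% acetonitrile precipitation, has two flaws. Albumin is incompletely removed at that percentage, and buffer salts bring small proteins down at lower percentages, so they no longer separate cleanly from it. We will therefore dilute with pure water only and start from 60% acetonitrile.

Each 40 µL aliquot will receive 40 µL of water and then 120 µL of acetonitrile. Tubes will be mixed, sonicated in a 20 °C bath for 10 minutes and centrifuged for 10 minutes at 12,000 × g. Supernatants will be vacuum-dried for digestion. We will omit urea, which may hold albumin in solution.

Because these conditions cannot be assumed to suit dog serum, a pool will first be processed at 45, 50, 55, 60, 65 and 70%. Both fractions will be examined by stained gel and cystatin C immunoblot. We will adopt the lowest percentage that separates the two proteins, adding more water if none does. Recovery will be the response from intact target spiked before precipitation divided by that from target spiked afterwards, each corrected for endogenous signal.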